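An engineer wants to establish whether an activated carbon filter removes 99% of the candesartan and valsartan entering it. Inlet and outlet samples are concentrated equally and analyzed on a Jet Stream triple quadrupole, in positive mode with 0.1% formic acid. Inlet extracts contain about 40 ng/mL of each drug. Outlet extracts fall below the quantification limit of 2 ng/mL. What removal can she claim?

The outlet limit was obtained for protonated sartans in formic acid on a Jet Stream source, so it probably has considerable room to fall.

Removal equals 1 − outlet/inlet. An outlet below the limit L establishes only that removal exceeds 1 − L/inlet, here 95%.

To see what sets L, write peak area as A = kC, where C is concentration and k includes ionization efficiency. Substituting 1 mM ammonium fluoride for the acid multiplies k by G. At a fixed concentration, therefore:

G = mean fluoride area / mean formic acid area.

With unchanged noise and peak shape, the limit becomes L/G. Demonstrating 99% requires 0.4 ng/mL, so G must reach five. Assuming a doubling would make the switch look futile, yet most sartans can gain about tenfold. That factor is class-specific: negative-mode herbicides and perfluorinated acids move by mere tens of percent.

Because support for the estimate is thin, measure G using unsaturated 5 ng/mL replicates, wide windows and thorough flushing between additives. Then reanalyze with labeled surrogates, establishing L in outlet matrix where the weaker transition reaches a signal-to-noise ratio of 10.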